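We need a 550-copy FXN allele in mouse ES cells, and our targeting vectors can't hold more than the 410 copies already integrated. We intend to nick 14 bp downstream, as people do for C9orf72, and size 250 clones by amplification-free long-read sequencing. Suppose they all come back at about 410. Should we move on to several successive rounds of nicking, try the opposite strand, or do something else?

The familiar fear that PCR has hidden the longest alleles doesn't apply, since you'll be reading unamplified DNA.

What strikes me is that both of your fallbacks keep a type of damage chosen for its record at another repeat. A recipe for provoking length changes can be specific to the motif it was developed on. When that is so, adjusting its details can consume a lot of time without addressing the difficulty.

In your case, the inherited choice is to cut only one strand. That favours growth of the C9orf72 hexanucleotide, but can leave the FXN and TCF4 triplets without detectable expansions. There is no known explanation, and the other strand or another position might yet work. Still, you risk months of passaging and then deciding that 550 copies is out of reach.

I would cut both strands, once, with wild-type Cas9. The contractions that discourage this at C9orf72 need not occur at FXN, where most clones keep their length and around 3% can gain 100–240 copies. Some of those would meet your target. The evidence is sparse and findings elsewhere are mixed, so treat the first run as a check, with untreated subclones for comparison.

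Keep your guide, and deliver 230 pmol of it with 120 pmol of protein into two million cells. Plate on feeders, move to gelatin after two days, and pick about 300 colonies on day ten. Read both flanks as well as the tract. If your best clone falls short, recheck its guide site for indels before cutting again.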